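Dear Amara,

When we detect an event through one of its consequences, we lose every case in which that consequence fails to follow. Hearing researchers meet this with cochlear implants. The brain's EEG response to a switch from steady to fluctuating pulses usually disappears when the fluctuations are shallow, for no known reason. Yet another response, which follows their rhythm, shows that they are still encoded. Silence in one measure can make a working system look deaf.

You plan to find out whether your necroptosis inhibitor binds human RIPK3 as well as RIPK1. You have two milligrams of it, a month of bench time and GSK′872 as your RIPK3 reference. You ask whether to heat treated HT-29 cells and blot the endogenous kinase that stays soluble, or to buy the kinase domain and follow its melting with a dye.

Both routes infer binding from stabilization, and a ligand needn't measurably stabilize its target in every setting. So ask where a known binder shows up. Here the cellular curve resembles the response to the switch, in its logic though not its mechanism: it can stay unchanged despite a real ligand. You might then describe a dual inhibitor as RIPK1-selective.

You couldn't have deduced which setting fails. GSK′872 gives no detectable shift of endogenous RIPK3 even at 20 µM, which remains unexplained, but it does shift and inhibit the purified domain. Only there can it serve as your control.

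Buy the protein. Heat 6–12 µg in 25 µl with SYPRO Orange from 25 to 80 °C at 1 °C per minute. Dilute your compound threefold from 30 µM, run 30 µM GSK′872 beside it, and confirm the outcome by ATP-site competition.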